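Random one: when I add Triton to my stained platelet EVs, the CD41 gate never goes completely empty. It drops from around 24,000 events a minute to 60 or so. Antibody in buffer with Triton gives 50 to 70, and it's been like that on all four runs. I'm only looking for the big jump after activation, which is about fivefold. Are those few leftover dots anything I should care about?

No, those dots are just background. Your 60 events a minute sit right within the 50 to 70 you get from antibody and Triton without any sample, so lysis is as complete as you can measure. They're probably a few antibody aggregates or instrument noise, and at 0.25% of your signal they make no practical difference to a fivefold rise.

Carry on as you are, keep the blank and Triton control in each run, and report that detergent removed over 99% of CD41-positive events, down to reagent background. I'd only look again if the lysed sample began running well above its matched blank.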